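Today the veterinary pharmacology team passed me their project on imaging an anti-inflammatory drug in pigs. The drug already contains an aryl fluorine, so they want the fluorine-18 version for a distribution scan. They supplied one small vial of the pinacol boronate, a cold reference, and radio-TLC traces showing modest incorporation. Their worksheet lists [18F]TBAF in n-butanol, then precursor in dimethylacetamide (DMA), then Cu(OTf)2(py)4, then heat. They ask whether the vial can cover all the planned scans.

I cannot judge that from these traces, because the copper went in last. If I let it stir with the fluoride before any boronate is present, I may get roughly double the conversion from a small charge. Simply scaling up their recipe could empty the vial for no good reason.

First I will look at the positions beside the boron. An ortho substituent would lower my expectations sharply, since changing the sequence is unlikely to overcome crowding.

For the bench, I need two separate solutions. One holds 7 µmol boronate (0.007 times its molecular weight, in mg) in 300 µL DMA. The other holds matching copper complex, about 4.9 mg, in 100 µL DMA. I will dry down the fluoride with 0.75 µmol tetrabutylammonium bicarbonate and pick it up in 200 µL n-butanol, keeping the alcohol at a third of the final volume. Now comes the essential part: I add copper only and stir for 5 minutes at room temperature. The boronate follows, then 10–15 minutes of stirring at 110 °C. Once the vial is cool, I quench with 1 mL water and spot a plate.

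I should not promise anything yet. The effect has a thin evidence base, its mechanism is unsettled, and five minutes may not be the best wait. Repeated runs of their sequence and mine will tell me whether it applies here.

Assuming it does, I will keep the stir and reduce both reagents together while conversion stays adequate. I will score heating times by conversion × 2^(−t/109.7), with t in minutes, so an extra five minutes has to repay about 3% in decay.

Their reference will serve for HPLC co-injection. I must also obtain the protodeboronated arene and check its separation, because it could elute close by and share the drug's target. Then I can divide the remaining stock by the confirmed loading and tell them how many batches they have.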